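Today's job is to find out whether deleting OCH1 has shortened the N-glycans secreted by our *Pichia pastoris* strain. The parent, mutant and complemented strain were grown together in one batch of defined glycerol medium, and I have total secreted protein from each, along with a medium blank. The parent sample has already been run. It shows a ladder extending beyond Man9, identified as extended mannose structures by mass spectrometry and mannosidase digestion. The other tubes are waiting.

Defined medium can conceal a deletion's effect when the parent does not make the product there, as happens with Och1-dependent glycans in *Aspergillus fumigatus*. Our parent has made the extended glycans in this very batch, so their loss would be visible and I have no reason to regrow anything in rich broth. I will process the remaining tubes identically and align them with the standards. Peaks from the parent that are absent in the mutant and blank, and return in the complement, will be reported as Och1-dependent.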